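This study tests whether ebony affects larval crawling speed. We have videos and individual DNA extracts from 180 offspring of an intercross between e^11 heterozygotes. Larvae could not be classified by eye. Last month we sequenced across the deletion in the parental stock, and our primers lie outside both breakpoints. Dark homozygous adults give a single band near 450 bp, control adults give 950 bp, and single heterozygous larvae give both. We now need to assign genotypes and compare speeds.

A hasty analysis could count a heterozygote as a homozygous mutant by overlooking a faint upper band, since shorter products often amplify better. We will therefore include a known heterozygote on every gel and repeat unclear lanes.

A more serious error arises when primers rest on an annotation alone. In e^1, the listed exon 2 insertion may leave the product at wild-type size, so mutants go unrecognised. Experience with that allele is mixed, and anyone using it should first test dark homozygotes. Our allele is e^11, its deletion has been sequenced in this stock, and known genotypes give distinct patterns. Ordinary flanking PCR is appropriate, and we will proceed as follows.

1. Amplify each extract alongside the three known genotypes and a water control.
2. Score 950 bp alone as wild type, 450 bp alone as mutant, and both as heterozygous, without knowing the speeds.
3. Compare counts with the expected 45:90:45.
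4. Compare mean speed among genotypes, accounting for recording day, and report differences with confidence intervals.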